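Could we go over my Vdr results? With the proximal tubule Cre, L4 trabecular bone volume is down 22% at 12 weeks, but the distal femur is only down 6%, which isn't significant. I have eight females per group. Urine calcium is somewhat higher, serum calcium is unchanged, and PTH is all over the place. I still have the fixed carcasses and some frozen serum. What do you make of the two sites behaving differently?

The sites may not truly differ. Female distal femur has little trabecular bone and varies widely, especially in B6, so eight mice could miss a real loss. Test the genotype by site interaction on log values, with mouse as a random effect, and check region placement.

If it holds, I'd suspect urinary calcium loss affecting the sites unequally, or Cre activity in the spine. Which driver is it? γGT-Cre can recombine in spine while sparing long bone, though that matters only if those cells use Vdr. Run deletion PCR on vertebra (cord removed), femur and kidney, using short amplicons for fixed tissue, or fresh littermate tissue if that fails. Scan L5 and proximal tibia too. Loss in both favors a systemic cause, while spine-only loss or misshapen vertebrae favors a local one.

Use the serum for phosphate, 1,25-dihydroxyvitamin D and CTX, and normalize urine calcium to creatinine. Next time, standardize fasting and bleed time for PTH.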